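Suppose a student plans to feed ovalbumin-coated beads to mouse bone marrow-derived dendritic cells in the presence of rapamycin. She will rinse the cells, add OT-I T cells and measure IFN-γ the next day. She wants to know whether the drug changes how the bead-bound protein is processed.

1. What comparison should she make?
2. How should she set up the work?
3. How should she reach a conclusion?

**Answer 1.** Most people would compare beads plus drug with beads plus vehicle and attribute any change to processing. However, in human EBV-transformed B cells and T2 cells presenting gp100, rapamycin lowers the IFN-γ response despite extensive washing, even to peptide that bypasses processing. General suppression is the probable explanation. For mouse dendritic cells this is a risk to check, so she should compare the drug's effect on beads with its effect on the minimal ovalbumin peptide.

**Answer 2.** She should pilot drug against vehicle using subsaturating peptide and her normal rinse. Steady IFN-γ would make general suppression unlikely in her system. Early viability, uptake and MHC-I measurements are no substitute, as they look normal in the affected human lines. Her main experiment should pair beads with peptide at every drug dose, with both titrated to similar, subsaturating responses.

**Answer 3.** She should express each response as a fraction of its own vehicle control and compare the fractions directly. She should then check bead uptake and follow up, as a possible processing effect, only a difference that uptake leaves unexplained.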